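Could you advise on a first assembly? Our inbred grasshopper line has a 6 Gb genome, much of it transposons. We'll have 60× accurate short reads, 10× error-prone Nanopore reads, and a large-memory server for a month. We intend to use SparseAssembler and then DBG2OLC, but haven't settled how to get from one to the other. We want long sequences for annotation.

Most people would fret over Nanopore base errors, but your deep, accurate short reads give you the means to polish those later.

I'd concentrate on the handover, where one program's output becomes the next one's signposts. A signpost helps only if it identifies one place. Those that recur all over the map suggest routes that don't exist.

For DBG2OLC the signposts are your contigs, and a transposon family collapsed into one deep contig probably makes unrelated reads appear to overlap. Shallow contigs are often mistakes, and tiny ones identify very little. Handing everything over could cost you both continuity and assembled sequence.

So build unscaffolded contigs and plot their depth against length. Take the single-copy depth from where the long ones gather, since it will sit below your nominal 60×. Keep contigs between about half and 1.5 times that depth and longer than 300 bp. Don't be alarmed if most contigs and some 40% of the bases go. The long reads can supply that sequence, and the result can be larger as well as less fragmented. This hasn't been established across species, so include an otherwise identical unfiltered run, and compare N50 and total length together.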